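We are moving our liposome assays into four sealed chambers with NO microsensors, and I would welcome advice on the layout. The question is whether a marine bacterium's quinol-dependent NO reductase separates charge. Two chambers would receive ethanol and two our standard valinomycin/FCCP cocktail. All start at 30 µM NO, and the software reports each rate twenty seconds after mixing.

Test the cocktail's ingredients on detergent-solubilised enzyme before loading any liposomes. Assign the chambers to ethanol, valinomycin, FCCP and both, keeping your intended doses and donor. Divide each rate by the ethanol rate. Valinomycin can inhibit such a reductase enough to wipe out a modest uncoupling response, and replicates would simply share that error. How general this is remains uncertain, so let your own test decide.

For fresh vesicles, replace the cocktail with a single protonophore that preserved activity. If FCCP fails, check 10 µM CCCP.

Override the twenty-second readout as well. The chambers may then contain different amounts of NO, and levels above roughly 20 µM can curb uncoupled turnover preferentially. Export full depletion curves and calculate uncoupled rate / coupled rate at a common concentration around 5–10 µM.

A reproducible twofold increase supports charge separation if another donor system agrees and an electroneutral cytochrome c-dependent reductase stays unstimulated. It does not prove pumping. An unchanged rate calls for measuring the potential itself before you declare the enzyme electroneutral.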